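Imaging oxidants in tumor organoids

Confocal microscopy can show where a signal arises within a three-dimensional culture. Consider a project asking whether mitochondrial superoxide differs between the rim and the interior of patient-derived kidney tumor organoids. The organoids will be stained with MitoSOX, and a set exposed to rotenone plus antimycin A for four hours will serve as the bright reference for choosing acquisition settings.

Blocking respiration does not always brighten MitoSOX. In some renal carcinoma lines, a 4–6 hour blockade produces a large increase only in the absence of glucose, whose removal is otherwise of little effect. A dim reference therefore need not mean failed staining.

Findings depend on the laboratory, and organoids require their own test. Image vehicle-treated and inhibitor-treated organoids, with and without glucose, at fixed settings. Mask dead cells using a nonoverlapping viability stain and compare intensities within each medium. Retain normal medium if brightening is clear there, and adopt a glucose-free reference if it alone responds.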